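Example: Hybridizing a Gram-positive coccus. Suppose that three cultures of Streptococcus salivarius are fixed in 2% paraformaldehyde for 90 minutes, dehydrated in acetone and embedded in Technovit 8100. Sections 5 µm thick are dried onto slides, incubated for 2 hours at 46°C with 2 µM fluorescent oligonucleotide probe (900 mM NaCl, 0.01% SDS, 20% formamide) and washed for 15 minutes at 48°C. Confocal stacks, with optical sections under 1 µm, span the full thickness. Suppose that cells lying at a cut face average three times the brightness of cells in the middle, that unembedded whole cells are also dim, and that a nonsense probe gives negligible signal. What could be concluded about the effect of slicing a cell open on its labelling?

An oligonucleotide probe has to reach the ribosomes before it can label a cell. In streptococci the main obstacle is the thick peptidoglycan wall, which paraformaldehyde fixation leaves poorly permeable. Technovit 8100, by contrast, is a hydrophilic glycol methacrylate that takes up water and admits small probes. A cell roughly 1 µm across can therefore be opened by the knife at a face or lie intact in the middle of the section, and the confocal stacks can distinguish these positions.

Could the middle cells be dim simply because the resin holds the probe back? The probe has at most 5 µm to travel, even if it enters only from the top. In water, that takes a fraction of a second. The resin would have to slow it by roughly ten thousandfold or more to matter over 2 hours, which is unlikely for a short oligonucleotide in this hydrated material. Moreover, the unembedded cells are dim with no resin around them, so an intact envelope is already enough to account for weak labelling. The negligible nonsense signal shows that the bright cells are not merely trapping probe at their cut surfaces.

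We can conclude that slicing a cell open improves its labelling, by about threefold under these conditions, most plausibly by letting the probe bypass the wall. Cells left intact within the section remain comparatively hard to label.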